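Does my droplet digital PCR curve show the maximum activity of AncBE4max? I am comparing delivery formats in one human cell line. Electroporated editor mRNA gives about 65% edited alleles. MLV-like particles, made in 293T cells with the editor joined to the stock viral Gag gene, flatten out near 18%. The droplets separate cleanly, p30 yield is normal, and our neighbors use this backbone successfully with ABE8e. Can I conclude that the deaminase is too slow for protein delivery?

That conclusion could blame the enzyme for a shortage of cargo. Helper Gag-Pol yields p30 whether or not editor is aboard, and underfilled particles might saturate uptake. Your mRNA lacks Gag, whose native coding sequence can limit production of the fusion. ABE8e may simply need fewer molecules.

Rebuild the fusion with synonymous, human-optimized Gag codons, and change nothing else, including the helper. Expect something like twice the editor content, though this has little validation beyond AncBE4max in cultured lines.

Produce both constructs in parallel with 3,375 ng helper, 1,125 ng fusion, 4,400 ng guide and 400 ng envelope plasmid per 75 cm² flask. Measure Cas9 relative to p30 by ELISA. Repeat your droplet assay over both dose ranges, then compare several loci pairwise at equal p30.

A joint rise in cargo and editing means your plateau reflected supply. If cargo is unchanged, inspect fusion expression and the fusion-to-helper ratio. Extra cargo without extra editing makes deaminase speed worth investigating, along with guide loading, release and uracil repair.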